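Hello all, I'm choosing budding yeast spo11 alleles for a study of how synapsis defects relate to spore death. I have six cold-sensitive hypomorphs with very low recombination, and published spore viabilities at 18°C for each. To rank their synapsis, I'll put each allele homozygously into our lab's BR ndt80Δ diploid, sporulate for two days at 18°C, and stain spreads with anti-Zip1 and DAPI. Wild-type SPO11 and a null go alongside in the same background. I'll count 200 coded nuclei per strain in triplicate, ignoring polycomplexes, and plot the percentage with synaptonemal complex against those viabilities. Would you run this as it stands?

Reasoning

The scoring looks sound to me. Coded nuclei and triplicates handle bias and noise, while excluding polycomplexes and including the null should stop you mistaking Zip1 aggregates for synapsis. Two days at 18°C could be early for BR, but your wild type would reveal that.

What gives me pause is whether the two axes describe the same meiosis. The viabilities necessarily come from cells that could leave prophase, whereas your spreads come from cells that cannot. Ndt80 helps close the window for double-strand break formation, and chromosomes that have not engaged their homologues tend to keep receiving breaks. For wild type, extra time matters relatively little, because synapsis itself turns breakage down. The null has no activity to accumulate. A hypomorph, however, can keep adding breaks during the arrest until it synapses.

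Would those cells have lingered anyway? I wouldn't count on it. Very few breaks give a weak checkpoint signal, so with Ndt80 present they may divide before achieving much synapsis. The arrest could therefore rescue the defect you want to measure, by different amounts for different alleles, while both controls look perfect. You might then conclude that spores die despite good synapsis, when the cells that made those spores never synapsed that well. I think inflated synapsis is likely, though I'm less sure the rank order would change.

So I wouldn't run it as it stands. Put the alleles into an NDT80 BR diploid and take spreads across a time course at 18°C, using DAPI to follow divisions so that you can compare synapsis over each strain's prophase. Then dissect tetrads from those same cultures and use these viabilities in your plot, so that both measurements share a background and an opportunity to make breaks.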